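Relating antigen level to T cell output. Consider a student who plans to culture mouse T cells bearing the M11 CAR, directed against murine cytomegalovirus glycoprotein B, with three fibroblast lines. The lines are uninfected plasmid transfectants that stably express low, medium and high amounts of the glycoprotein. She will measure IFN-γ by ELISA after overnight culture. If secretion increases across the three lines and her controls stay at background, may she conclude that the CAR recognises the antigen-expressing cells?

Data of this kind arise when a CAR binds its antigen and signals, causing the T cell to secrete cytokine that accumulates in the medium. The ELISA records the total without identifying where the antigen was, so interpretation starts with the sources of antigen in the well.

An infected culture contains both antigen-bearing cells and virus particles. Purified murine cytomegalovirus virions activate mouse M11 cells in vitro by themselves, which is why cytokine rising with infection dose cannot alone establish recognition of infected cells. The student's fibroblasts, however, make glycoprotein B from a plasmid and are uninfected. Her wells contain no virions, and the ordinary coculture answers her question.

She should proceed as follows.

1. Stain intact cells from each line to confirm the low, medium and high surface levels, using an empty-vector line to define background.
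2. Seed equal numbers of all four lines in replicate wells.
3. Add M11, irrelevant-CAR or non-transduced T cells at one effector-to-target ratio, matching the two CAR populations for the proportion of receptor-positive cells.
4. Include each T cell population in medium alone for its baseline, and with anti-CD3 and anti-CD28 to confirm that it can respond.
5. Collect all supernatants at the same time and read IFN-γ against a standard curve, diluting any sample that exceeds its range.
6. Repeat with independent T cell preparations.

The empty-vector line shows whether the response needs glycoprotein B, while the control T cells show whether it needs M11. A titration of purified virions would add nothing to this interpretation, because it tests a stimulus that her wells do not contain.

If IFN-γ follows surface expression only in the M11 wells, she should report that the CAR recognises glycoprotein B-expressing fibroblasts and responds more strongly to the lines with more antigen.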